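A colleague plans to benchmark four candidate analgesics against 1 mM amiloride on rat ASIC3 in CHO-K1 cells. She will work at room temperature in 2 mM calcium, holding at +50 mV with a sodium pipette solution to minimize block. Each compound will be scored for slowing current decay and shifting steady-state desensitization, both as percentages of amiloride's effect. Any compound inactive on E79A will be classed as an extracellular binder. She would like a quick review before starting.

The holding potential of +50 mV stands out, because the reference drug has almost no desensitization shift there with sodium inside. Expect about 0.1 pH unit, compared with roughly 0.4–0.7 at −70 mV. Dividing by so small a value will give unstable scores and could make a weak candidate look impressive. Amiloride's slowing of decay is independent of voltage, so that control would look healthy and give no warning.

The probable reason is that the shift depends on the pore. There is no telling yet whether the candidates share this behavior, so no common correction can rescue the scores. I recommend these changes.

1. Test each compound's effects individually at −70 and +50 mV. Include recovery and desensitization onset if they will influence selection.
2. Fill all pipettes with the same solution, since the effect of exchanging potassium for sodium has not been separated from that of voltage. Match calcium too, because extra calcium cuts amiloride's shift.
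3. Expose cells to about pH 6.9 for 20 seconds, with or without compound. Follow with compound-free pH 6, and scale to a response from pH 8.
4. Require similar untreated desensitization at both potentials, plus protection by amiloride at −70 mV. If amiloride still protects at +50 mV, compare sodium and potassium internals before offering a pore explanation.
5. Add longer exposures, because amiloride slows the onset of desensitization and a delay could inflate the benchmark.

The E79A classification also needs revising. This mutation removes amiloride's shift, but moves the baseline midpoint alkaline by half a unit or more, so inactivity need not mean lost binding. If location matters, examine drug-free gating first and include G445C coexpressed 10:1 with wild type. That combination keeps its midpoint and nearly loses amiloride's shift, matching the voltage result. It may still have abnormal gating, as G445C hardly functions alone and the combination also loses the slowing of decay.

Rank the desensitization shifts at −70 mV, and drop the binding labels based on E79A.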